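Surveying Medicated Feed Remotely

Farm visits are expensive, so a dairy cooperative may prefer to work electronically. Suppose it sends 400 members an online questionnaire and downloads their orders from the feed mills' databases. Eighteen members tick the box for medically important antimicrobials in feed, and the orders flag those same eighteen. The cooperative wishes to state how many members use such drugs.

The defensible statement is "at least eighteen." A premix bought from a veterinarian never enters a mill database, and the member may overlook it when answering. Two sources can thus match exactly while missing perhaps half the users, although that fraction is poorly established and cannot serve as a multiplier. To complete the count, gather prescriptions and sales records from all the members' veterinary practices. Link each prescription to a mill order, a clinic sale or no purchase, then count every farm with a purchase or reported use in any source.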